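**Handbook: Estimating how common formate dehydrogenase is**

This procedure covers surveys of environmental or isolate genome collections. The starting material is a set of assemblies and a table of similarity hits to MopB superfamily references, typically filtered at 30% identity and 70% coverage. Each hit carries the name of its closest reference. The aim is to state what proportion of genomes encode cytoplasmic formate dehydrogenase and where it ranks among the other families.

These labels rest on overall similarity, which cannot reliably separate formate dehydrogenase from the cofactor-less complex I subunit Nqo3/NuoG. Including Nqo3 references does not prevent the confusion.

1. Search the DNA and translate whole genes with selenocysteine preserved, because annotation often truncates them there.
2. Align all hits with characterized members of both families. High scores earn no exemption, since losing one ligand barely lowers them.
3. Locate the metal ligand using a solved enzyme structure, so that you do not read an iron-sulfur cysteine by mistake.
4. Require cysteine or selenocysteine at that position, because the enzyme needs it. Reject clear absences and leave fragments or uncertain alignments unresolved. This is the decisive step.
5. Inspect a tree and gene neighborhoods, since adjacent complex I genes reveal NuoG.
6. Divide genomes with a retained hit by genomes surveyed, with and without unresolved cases, and rerank the families. Report the fraction rejected, because no general figure is established.
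7. Claim genetic potential only, as the ligand does not prove activity.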